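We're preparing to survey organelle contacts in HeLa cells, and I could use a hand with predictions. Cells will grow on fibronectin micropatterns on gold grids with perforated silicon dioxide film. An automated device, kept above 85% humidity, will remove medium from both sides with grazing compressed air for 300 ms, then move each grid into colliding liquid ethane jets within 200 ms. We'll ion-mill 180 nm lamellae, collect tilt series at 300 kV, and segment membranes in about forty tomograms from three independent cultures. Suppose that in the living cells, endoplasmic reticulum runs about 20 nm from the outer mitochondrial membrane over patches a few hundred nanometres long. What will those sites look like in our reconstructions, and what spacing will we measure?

Your spacing should survive unless something moves the membranes in the half second before freezing, so I would weigh mechanical deformation first. Grazing air at tens of metres per second gives a rough shear stress of a few to tens of pascals, against a cell stiffness of hundreds to thousands. That could strip an occasional cell or damage some film, but well-spread cells should deform only modestly. Even a 10% strain transmitted directly to a tethered contact would change it by just 2 nm. The opposed ethane jets largely balance their loads, and a few micrometres of cell freezes within roughly a millisecond, leaving little time for remodelling.

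Evaporation could also shrink the cells. At your humidity, I would estimate a loss of a few tenths of a micrometre of water from several micrometres of cell and residual medium, somewhat more if the air supply is dry. A 10% volume loss changes average linear dimensions by only about 3%, or under 1 nm here.

You should therefore see smooth, intact ER cisternae or tubules running alongside the outer mitochondrial membrane at about 20 nm, with a few nanometres of local variation. Ribosomes will be largely excluded from the gap, and you may see faint bridging densities. Patches will extend up to a few hundred nanometres, often truncated by the 180 nm lamella, and will be clearest where the membranes are seen edge-on. Measure along membrane normals in three dimensions and state your convention, since bilayer centre-to-centre distances exceed the clear gap by about 4 to 5 nm.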